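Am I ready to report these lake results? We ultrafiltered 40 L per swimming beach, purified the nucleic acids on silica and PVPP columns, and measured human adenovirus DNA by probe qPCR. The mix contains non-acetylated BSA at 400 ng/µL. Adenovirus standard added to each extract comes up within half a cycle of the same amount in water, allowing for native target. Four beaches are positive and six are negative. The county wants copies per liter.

Yes, you can calculate them from the run you have. The case that calls for a different mix is one-step RT-qPCR of RNA viruses in concentrates like these. There, humic substances that survive both columns can suppress the signal despite BSA, and adding T4 gene 32 protein at 25 ng/µL may recover several cycles. It probably acts by helping reverse transcription. You are measuring DNA, so your assay has no such step, and your spikes are well within the conventional two-cycle limit.

Read copies per reaction from the standard curve. Multiply by the elution volume divided by the template volume, then by the total concentrate volume divided by the volume extracted. Divide by 40 L. State whether you corrected for recovery, and report the six negatives as not detected, with your detection limit.

If you later add an RNA virus, check it with its own spike, with and without that protein, since experience with the additive is mixed. Your adenovirus assay needs no change.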